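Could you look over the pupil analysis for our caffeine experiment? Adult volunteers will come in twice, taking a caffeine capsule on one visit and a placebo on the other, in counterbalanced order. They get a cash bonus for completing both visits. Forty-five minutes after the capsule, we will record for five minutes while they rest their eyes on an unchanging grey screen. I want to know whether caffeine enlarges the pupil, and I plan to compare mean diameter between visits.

A resting pupil wanders around a level set mainly by lighting and the person's state of arousal. Averaging several minutes smooths those fluctuations and estimates the level, which is what you want to compare.

Size can mislead when people are preparing for a predictable event. In cued Stroop tasks, a larger reward for performing well produces faster dilation around the target, but no difference in pre-target size measured from before the cue. That calls for a slope from −700 to +300 ms, although size just after onset, measured from just before the target, also finds the effect.

Your screen never changes, and your bonus is for attendance. There is no cue, target or moment of preparation around which to fit a line.

Keep the lighting, camera distance and time of day constant, and let the eyes adapt before recording. Remove blinks and samples where gaze leaves the centre. Average the remainder in millimetres for each visit, and take caffeine minus placebo for each volunteer. Go ahead with a paired comparison of mean diameter.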